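Orange carotenoid pigment can cling to photosynthetic complexes through several rounds of purification. A spectrometer adds it to the built-in pigment, so unequal carryover can masquerade as the effect of a mutation. Another gentle separation helps reveal which differences last.

Parasite surveys have their own hangers-on. A DNA test on a whole tsetse fly detects trypanosomes from a recent meal along with those that have established an infection. In each case, being present is mistaken for belonging.

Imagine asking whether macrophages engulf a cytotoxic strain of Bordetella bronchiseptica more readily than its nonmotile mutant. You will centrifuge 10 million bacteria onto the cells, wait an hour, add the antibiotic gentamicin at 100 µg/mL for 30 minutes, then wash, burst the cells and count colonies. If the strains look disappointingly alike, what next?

Bursting the cells pools inside with outside, so surviving surface bacteria, like the clinging pigment or the fly's meal, swell the total. Genuine recovery may be one bacterium per 10,000 added, and a little background can make different strains look identical.

The next move is a more thorough clearing. This species can need about 1 mg/mL gentamicin for a half-hour kill, ten times the dose used for gut bacteria. The evidence is limited, so try 0.25 to 2 mg/mL on each full inoculum without macrophages, wash, and plate it all. Choose the lowest dose that repeatedly leaves nothing growing. Skip the centrifuge too, because forced contact hastens damage that lets the drug into macrophages, but express uptake relative to total cell-associated bacteria in parallel drug-free wells, since the nonmotile mutant may now reach the cells less often.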